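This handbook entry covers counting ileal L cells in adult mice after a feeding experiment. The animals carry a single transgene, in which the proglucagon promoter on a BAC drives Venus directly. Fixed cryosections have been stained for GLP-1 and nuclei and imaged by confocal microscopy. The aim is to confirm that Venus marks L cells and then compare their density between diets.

Hormone-negative villus mesenchyme becomes labelled when BAC proglucagon-Cre activates a permanent reporter, and such mice need vimentin and α-smooth muscle actin staining with separate lamina propria scoring. Here Venus comes straight from the promoter. It reports current expression and is not known to label that mesenchyme, so the ordinary epithelial count is appropriate.

1. Code the slides and sample the same ileal position in every mouse, because L-cell density varies along the gut.
2. Set thresholds using transgene-negative tissue and a control without primary antibody, so that background is not counted.
3. Count nucleated epithelial cells as Venus-positive, GLP-1-positive or both in well-oriented crypts and villi. Oblique cuts distort density.
4. Divide double-positive cells by all GLP-1-positive cells for coverage, and by all Venus-positive cells for specificity. These ratios show whether fluorescence can stand in for staining.
5. If agreement is good under both diets, report Venus cells per millimetre of epithelium. Compare groups using one value per mouse, because sections from the same animal are not independent.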